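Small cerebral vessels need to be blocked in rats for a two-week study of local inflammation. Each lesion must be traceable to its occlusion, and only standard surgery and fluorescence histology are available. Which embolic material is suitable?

Use fluorescent polystyrene microspheres, which stay visible for the full two weeks. Rats can clear small fibrin clots within a day, leaving lesions you can't trace.

1. Start with 500 to 1,000 beads of about 50 µm for arterioles, and pilot the dose. For smaller vessels, try a few thousand at 25 µm, though many will be leaving the lumen within a week, so a bead may mark a vessel that has reopened.
2. Suspend them in 200 µL of sterile saline with 0.1% rat albumin, vortex, and inject slowly into the internal carotid through the external carotid stump. Include vehicle shams.
3. Cut serial 40 to 50 µm frozen sections, since the bead may lie upstream of its lesion. Stain with lectin, Iba1 and GFAP, and avoid xylene, which dissolves the beads.

Polystyrene can provoke its own response, so add a fibrin group with harvests starting in the first few hours if clot-specific inflammation matters.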